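A hasty reader would credit every effect of "uncleavable" GDF15 to the uncut precursor of this secreted protein. But with its usual cleavage site mutated, one intestinal cell line still releases mature-sized protein, possibly by cutting nearby.

Similarly, certain Wnt signalling transgenes kill developing flies without the activator meant to turn them on, probably through slight promoter leak. Diluting the injected DNA doesn't save them. Both designs reduce something and are trusted to have abolished it.

Exercise.

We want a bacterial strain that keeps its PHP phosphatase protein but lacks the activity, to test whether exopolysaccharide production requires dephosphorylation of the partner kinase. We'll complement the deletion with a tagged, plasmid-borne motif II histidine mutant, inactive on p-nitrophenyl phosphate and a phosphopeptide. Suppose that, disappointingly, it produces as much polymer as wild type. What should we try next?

Solution. The histidine substitution, like the altered cleavage site, is a small change assumed to block a reaction completely. As with Wnt, a remainder might suffice for the biological effect. Turning now to scaffolding models could therefore mean abandoning a correct hypothesis, while merely lowering expression would not establish a zero.

Evidence from one PHP enzyme shows that this type of mutant can fail on both artificial substrates yet match wild type on the kinase in an endpoint assay. Test that next, alongside an alanine mutant of the motif III catalytic arginine. Incubate 5 µg each of phosphatase and phosphorylated kinase in 50 µl, at pH 8 with 1 mM manganese chloride, for two hours at 37°C. Blot for phosphotyrosine and total kinase, with wild-type and no-enzyme controls. Repeat the complementation with a mutant that removes no phosphate, and pursue scaffolding only if that one rescues.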